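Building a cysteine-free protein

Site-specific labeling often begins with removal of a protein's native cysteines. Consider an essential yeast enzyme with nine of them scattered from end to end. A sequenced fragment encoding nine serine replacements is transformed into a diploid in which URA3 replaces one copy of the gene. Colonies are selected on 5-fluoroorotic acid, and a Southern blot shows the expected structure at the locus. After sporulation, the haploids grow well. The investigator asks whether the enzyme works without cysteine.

That conclusion requires sequencing the entire coding region from the final haploids, using several independent transformants. Counterselection and blotting establish replacement, but the homologous chromosome offers a wild-type template that can erase individual substitutions. An enzyme that has regained a necessary cysteine will then appear to tolerate the full design. Inspect every changed codon, and credit only those confirmed. Where losses recur, avoid integration by expressing the complete allele from its own promoter on a centromeric plasmid. Recover deletion haploids carrying it, sequence again, and use the equivalent wild-type plasmid as the control.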